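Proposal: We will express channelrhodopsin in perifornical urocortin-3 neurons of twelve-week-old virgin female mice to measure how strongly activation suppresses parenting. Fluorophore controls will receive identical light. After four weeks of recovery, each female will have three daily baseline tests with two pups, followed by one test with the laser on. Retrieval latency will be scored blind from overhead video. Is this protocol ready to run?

Review: Tissue heating is the customary objection, but the controls receive the same light and will account for it.

My concern is that the reference measurement lets the subject practise the very thing being measured. Whenever a test also teaches, the subject who returns for treatment differs from the one who first arrived, and may no longer respond to it.

Here the baselines are three lessons in pup care. Even one unstimulated encounter can leave a virgin female parental despite later activation of these neurons, probably because of what she has learned. The evidence is limited, but the likely error is towards zero, and you could dismiss a circuit that does suppress parenting in inexperienced animals.

Please remove the opening baselines before starting. Keep the females away from pups, and habituate them only to the room and tether. Stimulate during their very first encounter, then give an unstimulated session, then stimulate again, at fixed intervals such as one day. Controls must have the same ON, OFF, ON sequence. Limit each home-cage test to five minutes from first snout contact, remove the pups promptly, and stop at once if one is bitten. Analyse the group-by-session interaction, expecting controls to improve while stimulated females fall back mainly in the second ON session.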